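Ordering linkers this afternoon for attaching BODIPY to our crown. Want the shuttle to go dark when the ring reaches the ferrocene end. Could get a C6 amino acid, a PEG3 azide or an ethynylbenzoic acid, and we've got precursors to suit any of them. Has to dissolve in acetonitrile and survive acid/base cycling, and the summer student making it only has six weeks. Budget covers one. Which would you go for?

I'd order the ethynylbenzoic acid. Ferrocene quenching depends steeply on distance, so a short, rigid linker gives you the best chance of distinct bright and dark states. Both flexible linkers could let the dye reach the ferrocene from either station, leaving it permanently dim.

For six weeks, I'd buy the para isomer and plan this:

1. Couple it to the amino crown with HATU (1.2 equivalents) and DIPEA (3 equivalents) in DMF overnight. An amide will tolerate cycling better than an ester.
2. Attach an iodophenyl BODIPY by Sonogashira coupling, using about 5 mol% each of palladium catalyst and CuI in thoroughly degassed THF/triethylamine.
3. Check the dye-crown's brightness and acid/base stability by week three, before committing any axle. Acetonitrile solubility should be ample for micromolar fluorescence work.

Cycle with near-stoichiometric TFA and a hindered amine, since excess strong acid or base can degrade BODIPY and excess amine can quench it. Keep some dye-crown as your ferrocene-free control.

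PEG3 azide is the better buy if your precursors already dissolve poorly or nobody can supervise palladium chemistry, as the click is easier, though contrast may suffer. The C6 only wins if you need an all-amide route.

Before ordering, do a quick model, aiming for dye and ferrocene within about 1 nm at the near station and 2 nm or more apart at the far one.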